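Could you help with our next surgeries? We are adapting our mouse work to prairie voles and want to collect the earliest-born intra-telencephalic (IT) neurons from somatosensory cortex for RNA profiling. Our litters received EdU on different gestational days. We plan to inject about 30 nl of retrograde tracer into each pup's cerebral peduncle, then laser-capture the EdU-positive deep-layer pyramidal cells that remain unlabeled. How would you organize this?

Select cells by callosal labeling instead. In mice, small peduncle injections miss an early, non-callosal cohort, so your supposed earliest IT sample could be another population entirely.

Saturate the corpus callosum itself with 0.5% fluorescent cholera toxin B before transient IT axons disappear, then capture neurons positive for both tracer and EdU from the opposite hemisphere. The mouse schedule, injection on postnatal day 5 and collection on day 10, needs validating in voles. Pilot ages and coordinates, looking for labeling in most upper-layer neurons and almost no overlap with a second, subcortical tracer.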